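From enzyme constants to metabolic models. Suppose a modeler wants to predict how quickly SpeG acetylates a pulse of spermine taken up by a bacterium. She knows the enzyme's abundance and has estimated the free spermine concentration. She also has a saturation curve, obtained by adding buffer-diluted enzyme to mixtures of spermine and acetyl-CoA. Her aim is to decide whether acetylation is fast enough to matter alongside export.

A saturation curve records the activity of whichever enzyme state was present during the assay. In SpeG, polyamine binding between subunits orders a loop and alters assembly, which may prime catalysis. Protein diluted without polyamine can appear around a thousandfold less efficient. Because clearance time at low substrate varies inversely with efficiency, a process lasting a minute could be predicted to take most of a day.

The modeler should therefore obtain new rates first. Spermine must accompany the enzyme through every dilution, with carryover counted. Each sample is pre-incubated at its test concentration until additional time has no effect, and acetyl-CoA starts the reaction. Rates measured at about 10% consumption are fitted to v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is spermine concentration, K is its half-saturating value and n describes cooperativity. A millimolar K or sigmoidal curve calls for a review of handling.

An otherwise identical unprimed series shows how much priming itself contributes for this homolog. Since the predominant state in cells is unknown, she should simulate both parameter sets and report whether her conclusion about export survives.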